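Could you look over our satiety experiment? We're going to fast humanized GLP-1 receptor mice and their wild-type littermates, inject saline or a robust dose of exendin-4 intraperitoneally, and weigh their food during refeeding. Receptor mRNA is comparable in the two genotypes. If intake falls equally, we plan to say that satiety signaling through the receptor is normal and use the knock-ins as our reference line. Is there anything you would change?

Build the comparison around a low dose of native GLP-1 that still reduces intake in littermates, together with a dose five times larger. Strong stimulation can let a less sensitive humanized line pass as normal, and an agonist the mouse doesn't make can miss a deficit. Whether that happens with the GLP-1 receptor is not established, so check before adopting your reference line.

1. Titrate GLP-1 in littermates to find a reproducible, partial reduction in feeding. Measure early in refeeding, as the peptide is cleared quickly.
2. Randomize both genotypes to saline and the two doses, and normalize intake to each animal's baseline under the same fasting schedule.
3. Fit genotype, dose and their interaction, and judge the difference from the interaction.
4. Lower the doses if everyone responds maximally. If knock-ins respond to neither, try exendin-4 and examine receptor surface expression.

If knock-ins lag only at the smaller dose, report reduced sensitivity and retain littermate controls. If the partial responses match, accept their GLP-1 sensitivity as normal and proceed with the line.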